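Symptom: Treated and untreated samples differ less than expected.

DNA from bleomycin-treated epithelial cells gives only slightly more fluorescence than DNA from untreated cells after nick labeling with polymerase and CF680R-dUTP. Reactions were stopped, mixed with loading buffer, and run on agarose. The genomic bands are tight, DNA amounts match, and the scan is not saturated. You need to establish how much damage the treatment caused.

Likely cause: Fluorescent impurities from the CF680R-dUTP are comigrating with the DNA. They brighten every band and compress fold changes, regardless of the distance from free nucleotide.

Check: Run a full-dye reaction containing no DNA. Fluorescence at the genomic position confirms the problem.

Remedy: Label fresh aliquots and clean each stopped reaction on a P30 gel-filtration spin column, then load the flow-through. Process no-DNA and no-polymerase controls likewise, repeating cleanup unless they are almost invisible. Remeasure DNA before normalizing. Regard earlier incorporation values as upper limits, since recalibrating cannot rescue them.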